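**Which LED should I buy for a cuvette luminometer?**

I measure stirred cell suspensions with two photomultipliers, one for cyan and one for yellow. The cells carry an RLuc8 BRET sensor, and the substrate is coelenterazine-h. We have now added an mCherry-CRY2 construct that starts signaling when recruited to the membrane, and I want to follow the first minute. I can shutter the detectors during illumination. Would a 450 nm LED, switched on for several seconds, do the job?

**Best answer:** Your two signals begin with RLuc8 oxidizing coelenterazine-h. Some energy leaves as cyan light, and some passes to the yellow acceptor, so anything that dims the channels unequally reads as signaling. Seconds of illumination near 440 nm can do just that, depressing cyan and lifting yellow/cyan for as long as two minutes. That covers your whole window, and shutters cannot help because the emission itself changes.

Buy a 490 nm LED and a bandpass filter that blocks the 440 nm region. Although this misses CRY2's peak, one 100 ms flash can still activate it.

Try about 55 µW/cm² at the sample. Check an aliquot for membrane recruitment using only mCherry excitation, and keep the weakest flash that works consistently. Next, flash a cuvette containing substrate and cells that have the sensor but lack CRY2. Examine both raw channels and make sure the ratio holds steady. Do not skip that cuvette, since support for these settings comes from HeLa imaging and your suspension will receive light differently.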